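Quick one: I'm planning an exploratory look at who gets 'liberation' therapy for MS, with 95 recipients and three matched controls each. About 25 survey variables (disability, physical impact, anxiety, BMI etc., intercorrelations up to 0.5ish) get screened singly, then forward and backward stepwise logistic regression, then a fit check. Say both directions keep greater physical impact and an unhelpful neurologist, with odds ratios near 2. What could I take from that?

Let's put the numbers up first. We have 95 recipients and 285 controls, analysed with the matching respected, usually by conditional logistic regression. For a reasonably common yes/no predictor, the standard error of the log odds ratio is roughly 0.25. An odds ratio of 2 is 0.69 on that scale, giving an interval of about 1.2 to 3.3.

Could overlapping health measures scramble that? A correlation of 0.5 means 25% shared variance, a variance inflation factor of 1.33 and standard errors about 15% wider. Several overlapping measures together might push the factor to 2, whereas serious trouble usually needs 5 to 10. Physical impact could edge out disability by chance, but we would still be pointing at worse physical health.

Next we weigh selection. We have about four recipients per candidate variable, and screening 25 null variables at 0.05 would give roughly one false lead. Our effects sit at around 2.5 to 2.8 standard errors, or p near 0.01, which 25 null variables would produce perhaps one time in five. Two such hits are harder to get by chance, though the winners' odds ratios will tend to be inflated. Forward and backward agreement adds little because both use the same data, and the fit check doesn't validate the selection.

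We also need the timing. If people answered after treatment, a disagreement about the therapy could itself have soured their rating of the neurologist, which limits any causal reading.

So we can take the result as the exploratory finding you intended: recipients tend to report greater physical impact and a less helpful neurologist, each associated with roughly doubled odds after adjusting for the other. We'd report the intervals and the scale units, treat the sizes as probably somewhat optimistic, and carry both forward as plausible hypotheses, without concluding that the dropped variables are irrelevant.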